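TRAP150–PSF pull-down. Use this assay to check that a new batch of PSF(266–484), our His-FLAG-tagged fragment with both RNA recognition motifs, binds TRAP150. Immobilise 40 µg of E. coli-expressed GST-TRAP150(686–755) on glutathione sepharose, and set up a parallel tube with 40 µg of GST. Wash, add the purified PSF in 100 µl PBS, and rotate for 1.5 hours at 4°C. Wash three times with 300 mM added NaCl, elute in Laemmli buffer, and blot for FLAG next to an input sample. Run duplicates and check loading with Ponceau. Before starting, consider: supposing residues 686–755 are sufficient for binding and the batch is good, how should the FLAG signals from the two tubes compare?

Your readout depends on PSF staying with the TRAP150 segment through the washes while leaving GST and the beads. One concern is that the extra 300 mM NaCl could strip a real complex. That would require a weak or largely electrostatic interaction, but this is an ordinary pull-down stringency, and 40 µg of bait, roughly a nanomole, favours capture and rebinding. Some loss is more likely than a blank lane.

Another is that bacterial RNA carried by the recognition motifs could bridge the proteins. That would need enough RNA to survive purification and also grip this short TRAP150 segment. With purified partners and salty washes it is probably minor, and since you are supposing that the segment binds, it wouldn't change the direction of the result. Equal masses also give you slightly more GST molecules than fusion molecules, so the control is fair.

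You should see a clear FLAG band in the GST-TRAP150(686–755) lane, matching the input band at roughly 25–30 kDa, and little or none with GST alone. Ponceau should show comparable bait in both. GST runs near your fragment, so don't mistake a faint smudge on that heavy band for binding.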